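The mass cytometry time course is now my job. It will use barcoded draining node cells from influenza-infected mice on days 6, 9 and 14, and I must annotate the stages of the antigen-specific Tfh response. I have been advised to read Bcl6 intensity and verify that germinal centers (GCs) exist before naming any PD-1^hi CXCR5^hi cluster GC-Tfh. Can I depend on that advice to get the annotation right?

Yes, for telling an early Bcl6-intermediate population from the mature one. PD-1 and CXCR5 are already high before GCs form, whereas Bcl6 in those cells is far below its later level, and switching to metal tags doesn't alter that biology. Intensity exposes the difference, and the GC evidence stops me naming cells after a structure that isn't there. What I don't get is a validated numerical cutoff. Labs also differ on the early mismatch, so I will see how my own day 6 compares with day 14.

I will stain and acquire the barcoded samples together, with common CXCR5-negative, intermediate and high gates on antigen-specific CD44^hi CD4+ cells. From untransformed mean Bcl6 signals, I will calculate (high − naive) / (intermediate − naive), reading about 1 as intermediate and retaining the raw means. I will also count GC B cells and reserve nodes to image GL7+ IgD-negative areas.

A cluster that emerges only with GCs keeps its conventional name. One that emerges earlier with peak Bcl6 gets staged by counts and imaging. One that emerges earlier with intermediate Bcl6 gets its own annotation until Bcl6 rises and GCs are confirmed.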